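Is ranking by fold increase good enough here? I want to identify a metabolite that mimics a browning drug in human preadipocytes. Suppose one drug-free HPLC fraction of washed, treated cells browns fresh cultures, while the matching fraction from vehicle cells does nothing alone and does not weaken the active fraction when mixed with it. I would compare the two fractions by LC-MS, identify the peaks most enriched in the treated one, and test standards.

Your activity is already in a fraction of the treated cells, and it is missing from the matching vehicle fraction. That tells you where the substance is and which way it differs. Because mixing does not weaken the effect, the vehicle fraction is not hiding the same activity behind an inhibitor.

Ranking by increase causes trouble when abundance is the only clue to activity. In human preadipocytes, a metabolite can drop inside treated cells, rise faintly in the medium and still cause browning when added. A blind search of cellular increases misses it, whether it left by secretion or by leakage.

You are identifying the contents of a tube that already works. Anything that escaped into the medium was washed away before extraction, and anything depleted by treatment is more plentiful in the tube that does nothing. Neither explains the difference between your fractions.

So yes, go ahead. Rank the peaks by enrichment in the treated fraction, identify the leading ones, and test their standards in your browning assay.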